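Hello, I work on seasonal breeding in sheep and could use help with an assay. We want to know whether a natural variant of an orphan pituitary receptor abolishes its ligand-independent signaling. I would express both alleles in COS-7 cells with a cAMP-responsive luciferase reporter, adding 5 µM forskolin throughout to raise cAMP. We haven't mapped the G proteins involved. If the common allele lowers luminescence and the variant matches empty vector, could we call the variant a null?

What catches my eye is that your null would rest on one forskolin dose with the coupling unmapped. At that dose in HEK293T cells, the ADGRA3 C-terminal fragment reads close to vector because its Gs stimulation and Gi/o inhibition counteract each other. That is no proof about sheep receptors in COS-7, but a similar balance would make a signaling variant look dead.

Titrate both alleles at 0, 5 and 50 µM forskolin for 5 hours, keeping one protocol. Per 96-well transfection, start with 30 ng reporter and 0–100 ng receptor in each well, with or without 10 ng pertussis toxin S1 plasmid, and fill to 140 ng with vector. S1 uncouples Gi/o, sparing Gz. Normalize to equally treated vector, check surface expression and include known Gs and Gi receptors.

If the variant changes direction or rises with S1, treat its activity as masked and confirm in a Gs knockout and its parental line at 5 µM. If it stays flat everywhere, with sound expression and controls, report that this assay detects no ligand-independent Gs or Gi activity from it.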